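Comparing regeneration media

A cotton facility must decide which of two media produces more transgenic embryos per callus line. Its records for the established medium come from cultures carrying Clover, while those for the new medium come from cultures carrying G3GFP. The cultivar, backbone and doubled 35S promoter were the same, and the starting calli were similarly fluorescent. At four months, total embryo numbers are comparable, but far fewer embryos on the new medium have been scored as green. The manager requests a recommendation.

A fluorescent count measures transgenic yield only if the reporter remains detectable at the stage being counted. Similar callus signals do not establish this. During cotton embryogenesis G3GFP loses brightness, whereas Clover and sfGFP retain it with the same expression elements. Because doubled 35S can be strongly active in four-month somatic embryos, the variant is the first suspect, and the existing counts cannot rank the media.

Proceed as follows.

1. Test a sample of embryos scored as negative by PCR for the transgene and by western blot for the protein. Faintness alone proves neither escape from selection nor silencing.
2. Divide several independent lines of each reporter between both media, including empty-vector controls.
3. Record callus and stage-matched embryos at fixed settings, and subtract background. A fall in G3GFP relative to Clover on both media points to the reporter.
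4. Base the recommendation on transgenic embryos per line, using the Clover cultures on both media.

The second and third steps also provide a local check, which matters because the reporter ranking rests on one cultivar and insertion effects have not been excluded.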